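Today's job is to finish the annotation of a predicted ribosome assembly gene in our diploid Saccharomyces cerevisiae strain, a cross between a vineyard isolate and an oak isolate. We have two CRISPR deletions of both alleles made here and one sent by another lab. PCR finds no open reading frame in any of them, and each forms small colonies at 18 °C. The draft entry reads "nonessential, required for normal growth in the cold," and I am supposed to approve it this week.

Most people would repeat the spot assay and sign, reassured that two labs agree. Yet both labs could have recovered only cells in which loss of heterozygosity (LOH) made the deletion tolerable. Homozygous oak or vineyard alleles might then account for survival, cold sensitivity or both, with every PCR looking perfect.

So I need genomes from all three nulls, their immediate parents, single-allele deletions and unrelated CRISPR edits. At each parental heterozygous position I will divide alternate reads by total reads, and scan every chromosome for stretches that leave 0.5 for 0 or 1, zooming in beside the gene. Copy number, taken as 2 × window depth / median nuclear depth over 500-base windows, will tell me whether a homolog was lost or replaced.

If the controls show LOH just as often, I will suspect the editing. If only nulls do, all keeping the same haplotype, selection is plausible though unproven.

Clean genomes would justify "nonessential under these conditions." Large tracts in all three would mean writing "viable in an altered background," then shutting off a covering copy in verified heterozygous cells and sequencing survivors.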